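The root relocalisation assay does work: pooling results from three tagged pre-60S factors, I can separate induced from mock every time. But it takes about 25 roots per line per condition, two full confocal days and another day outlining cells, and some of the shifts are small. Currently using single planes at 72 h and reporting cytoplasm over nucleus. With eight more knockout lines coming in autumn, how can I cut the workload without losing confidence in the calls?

I'd automate the outlining and screen with your best reporter, saving the other two for unclear cases.

1. Rank the reporters using existing data, by shift divided by the standard deviation between roots. Check background-subtracted cytoplasmic intensity too, since nuclear loss alone raises your ratio, and favour reporters with little cytoplasmic signal in mock roots. If one is Arabidopsis RPL24C, try the normally nucleolar YFP-NOG1-1 instead, as RPL24C starts bright in the cytoplasm and dims there when its release is blocked. Subsample 6, 8 and 12 roots within each experiment to see how many preserve the call. A shift of 1.5 standard deviations needs about 11 per condition for 90% power.

2. Stop drawing cells. Segment nuclei with StarDist or Cellpose and measure a thin cytoplasmic ring, excluding vacuoles. Validate against one manually scored experiment, checking that dim nuclei aren't lost.

3. Try three to five slices through the meristem epidermis, measuring 20 to 30 cells at their nuclear midplanes. Less focus noise should mean fewer roots. Keep one median log ratio and cytoplasmic intensity per root.

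4. Compare 48, 72 and 96 h once. Residual protein may be limiting the shift, though later sampling risks secondary effects.

5. Mount roots side by side and queue stage positions, including a known positive each session and each line's own mock.

Fix your thresholds before autumn, then start with about six roots per condition in each of two independent inductions, adjusted to your subsampling result. Borderline and negative lines get the full panel, because a knockout may affect only one factor's release.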